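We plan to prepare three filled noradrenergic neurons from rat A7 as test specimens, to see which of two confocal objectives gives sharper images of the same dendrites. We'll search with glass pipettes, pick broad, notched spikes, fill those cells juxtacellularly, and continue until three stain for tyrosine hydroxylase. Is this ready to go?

The obvious fear is filling the wrong cell type, but your stain answers that.

You are also screening on a classic appearance, which loses good candidates whenever some lack it. Waiting for tissue to turn transparent, for instance, rejects wheat sections that would image perfectly well. In A7, a notch requirement misses many putative noradrenergic cells, and widths overlap between types. For a census, you'd shortlist cells whose onset-to-trough time exceeds about 1.7 times their onset-to-zero-crossing time.

But those omissions distort a conclusion only if the chosen cells must represent the population. You're comparing two lenses on the same dendrites. You may well pass over usable neurons, and none of them could change which image is sharper. Go ahead and fill your three notched cells.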